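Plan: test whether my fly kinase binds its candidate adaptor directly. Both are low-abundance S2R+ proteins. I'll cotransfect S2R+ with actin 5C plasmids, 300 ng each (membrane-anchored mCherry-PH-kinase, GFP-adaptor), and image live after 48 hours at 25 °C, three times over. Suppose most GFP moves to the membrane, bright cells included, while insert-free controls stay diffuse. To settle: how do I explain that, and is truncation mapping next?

Let's start with what the microscope reports: GFP collects wherever it finds binding sites. Diffuse insert-free controls tell us those sites depend on the kinase and adaptor, rather than on the tags or anchor.

Now suppose the two proteins never touch, and an endogenous protein bridges them. We would need roughly one bridge for each recruited adaptor. Actin 5C expression should put both partners far above their scarce native levels, roughly into the micromolar range in bright cells, while the bridge stays at its native level. A dedicated bridge would run out, giving rims in dim cells and mostly diffuse GFP in bright ones. We instead see most GFP recruited even in bright cells. A very abundant bridge, such as 14-3-3, could keep up, but nothing here points to one.

Could the anchored kinase instead create docking sites by phosphorylating other membrane proteins? That requires an adaptor that recognises those phosphosites, and again enough endogenous substrate to hold most of the overexpressed GFP. This is less likely than binding to the plentiful bait. A kinase-dead version is an easy check: retained recruitment excludes this route, although lost recruitment could also mean direct binding to an autophosphorylated site.

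So we would read the result as most likely direct binding, and truncation mapping is the right next step. We can cut at predicted domain boundaries, confirm that each bait fragment is expressed and reaches the membrane, and include the kinase-dead construct. The minimal fragments can then be purified for formal proof of direct contact.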